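Poor editing by MAD7 in the yeast Komagataella is easily blamed on a feeble nuclease. Yet replacing its customary nuclear address tag with one from the yeast's Set7 protein usually helps greatly, possibly by improving delivery. An enzyme that never reaches its workplace looks inactive.

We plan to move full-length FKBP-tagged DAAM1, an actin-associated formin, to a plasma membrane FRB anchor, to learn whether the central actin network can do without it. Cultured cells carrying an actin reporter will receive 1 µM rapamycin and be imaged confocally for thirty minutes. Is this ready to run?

This plan also trusts an address to ensure arrival, which fails if the cargo cannot travel. FKBP supplies the address, but DAAM1 barely moves with rapamycin alone, apparently because actin holds it. An unchanged network would make it seem dispensable. Here the remedy is release from actin, so the experiment becomes a test of network rebuilding.

1. Record a baseline, then add 1 µM rapamycin with 500 nM latrunculin A to depolymerize actin.
2. Image every minute for about 15–20 minutes, until actin foci appear and DAAM1 reaches the membrane.
3. Wash three times within three minutes in warm medium containing 1 µM rapamycin.
4. Image regrowth immediately, comparing with cells pulsed and washed without rapamycin.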